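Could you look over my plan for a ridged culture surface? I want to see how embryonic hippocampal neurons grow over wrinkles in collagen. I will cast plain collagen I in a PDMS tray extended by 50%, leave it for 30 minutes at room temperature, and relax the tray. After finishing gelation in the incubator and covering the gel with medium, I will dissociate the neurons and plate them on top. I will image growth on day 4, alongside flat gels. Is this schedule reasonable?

Yes, your schedule suits your purpose. That stretch and wait cause a survival problem when the neurons are mixed into the collagen before casting. Most then look alive at two hours, yet few remain by day 3. For those cultures, the answer is to release at about five minutes and assess survival on the third day.

Your gel contains no cells while it is in the stretcher. It is unsettled whether embedded neurons die from the release of a set gel or from the time without medium, but yours experience neither. They arrive when the tray is already relaxed and the medium is in place.

Late release also buckles fibrils and wrinkles the surface. That would spoil an evenly aligned gel, but wrinkles are what you want, and shortening the hold would work against you.

Image the surfaces before plating so that you know where the ridges lie, and seed the ridged and flat gels from the same suspension. Keep the 30-minute hold and take your day 4 images as planned.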